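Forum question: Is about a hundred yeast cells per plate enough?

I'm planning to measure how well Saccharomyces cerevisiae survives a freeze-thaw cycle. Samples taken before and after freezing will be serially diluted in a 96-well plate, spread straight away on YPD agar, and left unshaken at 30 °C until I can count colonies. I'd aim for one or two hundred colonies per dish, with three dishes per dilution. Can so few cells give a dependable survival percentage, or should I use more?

Best answer: Your numbers are right for this assay.

Low cell numbers cause trouble when S. cerevisiae is grown in unshaken liquid YPD in microplate wells and followed by optical density. There, a sparse start produces separate microcolonies and replicate curves that don't match, which is why those assays begin near OD600 0.01 in 200 µL. You are counting colonies on agar. Separate colonies are exactly what you need, OD plays no part in the result, and your microplate only holds the dilutions briefly. Crowding the dishes would merge colonies and make you undercount.

Follow the ordinary procedure.

1. Mix the culture thoroughly and take the unfrozen sample. Dilute and plate it promptly, and treat the thawed sample the same way when it is ready.
2. Make tenfold dilutions by moving 20 µL into 180 µL of sterile diluent, mixing and changing tips at each step. Prepare three series per sample, so that each replicate dish has its own well.
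3. Spread 100 µL from each of three neighboring dilutions in every series. Cover a wider range for the thawed sample, since its survival is unknown.
4. Let the liquid absorb, invert the dishes, and incubate at 30 °C for two to three days.
5. Count the dilution that gives roughly 30 to 300 colonies per dish.
6. Divide the mean count by the plated volume in mL and by the dilution. A mean of 150 from 0.1 mL of a 1-in-10,000 dilution would correspond to 15 million colony-forming units per mL.
7. Divide the thawed value by the unfrozen value and multiply by 100 to get percent survival.

Three dishes of 150 would total 450 colonies, for a counting error of about 5% per sample, with pipetting adding some more. Repeat with independent cultures, and keep your target of one or two hundred colonies per dish.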